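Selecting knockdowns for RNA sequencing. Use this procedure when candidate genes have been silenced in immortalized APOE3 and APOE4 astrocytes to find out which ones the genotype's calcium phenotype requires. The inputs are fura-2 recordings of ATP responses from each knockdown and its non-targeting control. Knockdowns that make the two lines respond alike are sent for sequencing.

1. Base selection only on recordings made in 10% fetal bovine serum. Without serum, APOE3 peaks reach APOE4 levels in 2-5 minutes, so even an ineffective knockdown can appear to equalize the lines.
2. When repeating a run, wash and rest loaded cells in serum medium for 20-30 minutes, then apply 100 µM ATP at 37°C in that medium. This reverses the effect of serum-free loading and prevents fresh withdrawal.
3. Calculate peak rise above rest from background-subtracted F340/F380, starting with the non-targeting controls. Expect APOE4 to be roughly two to three times higher. If it is not, inspect the bath and dye saturation, because there is no gap to close.
4. Include separate controls given five minutes of withdrawal, with and without five minutes of recovery, and try a second serum lot. Support for this behavior is narrow, coming from one pair of lines.
5. Advance knockdowns that shrink the gap in serum over at least three passages. Note which line moved, since raising APOE3 and lowering APOE4 mean different things.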